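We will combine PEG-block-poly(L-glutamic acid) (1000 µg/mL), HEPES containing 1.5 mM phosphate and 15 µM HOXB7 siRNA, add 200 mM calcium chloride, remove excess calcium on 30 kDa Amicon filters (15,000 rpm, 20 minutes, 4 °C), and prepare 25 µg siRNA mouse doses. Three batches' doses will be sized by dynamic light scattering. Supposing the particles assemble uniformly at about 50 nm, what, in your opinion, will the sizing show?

When calcium arrives, an siRNA molecule finds itself in a solution highly supersaturated in calcium phosphate and is quickly trapped in the forming mineral. Polyglutamate blocks bind the same mineral through many carboxylates, arresting growth and slowing crystallisation, while their PEG chains form an outer brush. The resulting 50 nm particle is far larger than the few-nanometre pores of a 30 kDa membrane and is retained.

During the 20-minute spin, the particle is crowded against its neighbours, which raises the possibility of aggregation. However, solids starting at roughly 1 mg/mL would occupy only a few percent of the volume after a ten- to twentyfold concentration. Crowding is greater at the membrane, but contacts are between hydrated PEG layers and should be largely reversible. Lasting aggregation would require substantial loss of a coating anchored at many points, which centrifugation is unlikely to cause. Some loss on the filter is more plausible, and that affects yield rather than diameter.

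The particle might also dissolve as calcium is removed. Yet free ions pass through the membrane with the water, so their concentration around the particle barely changes during the spin. It falls on subsequent dilution, when residual calcium and the bound polymer still protect the core. Substantial disassembly would need acidification, a chelator, or extensive washing or storage in calcium-free liquid, none of which is described. A 25 µg dose is about 1.9 nmol of siRNA, equivalent to roughly 125 µL of the 15 µM solution, so preparing an injection involves no extreme dilution either.

The sizing will most likely show one main population near 50 nm in all three batches, with low polydispersity and modest differences between batches. The intensity-weighted mean may lie somewhat above the number-weighted diameter, as is usual in light scattering, but the doses should contain essentially the particles originally assembled.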